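Can the preparation for a measurement change the answer?

Neuroscientists watch neurons fire by making them produce a calcium indicator. In the mouse dentate gyrus, strong expression of a slow indicator makes the cells more excitable, possibly by buffering calcium, and can cause seizures.

Microbiologists follow metal export by loading bacteria with an isotope, then adding unlabelled metal. Too much can slow the loss of label, possibly by inhibiting the cells or diluting the tracer inside.

In both, something added to permit an observation alters what is observed.

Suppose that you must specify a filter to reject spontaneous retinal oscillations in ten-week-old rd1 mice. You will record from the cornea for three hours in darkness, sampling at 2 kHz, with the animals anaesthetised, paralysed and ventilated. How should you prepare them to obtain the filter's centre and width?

Here too, an addition reaches the active tissue in every subject, so no control exposes its influence.

| Case | Addition | Vulnerable quantity |
|---|---|---|
| Neurons | Indicator | Firing |
| Bacteria | Unlabelled metal | Label loss |
| Retina | Anaesthetic | Rhythm |

The analogy cannot give the direction of error. It happens that urethane, the customary choice for long sessions, would put your filter too low and make it too narrow.

For unknown reasons, urethane yields a 7–8 Hz peak roughly 1 Hz wide. Ketamine/xylazine yields 10–15 Hz, about 5 Hz wide, and agrees in frequency with isolated retina despite paralysis and ventilation. So change the drug instead of merely reducing it. Give ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally, with 10% ketamine supplements scheduled beforehand in unparalysed mice, and monitor heart rate. Expect a centre near 11–13 Hz and at least 5 Hz of bandwidth, but leave both adjustable, because the evidence is sparse and excludes awake animals.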